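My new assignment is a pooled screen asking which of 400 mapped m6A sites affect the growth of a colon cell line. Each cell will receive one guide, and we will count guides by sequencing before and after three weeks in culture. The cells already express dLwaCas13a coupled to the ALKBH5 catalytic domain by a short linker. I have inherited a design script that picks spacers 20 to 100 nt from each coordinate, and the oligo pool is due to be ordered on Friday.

A rushed screen could label important sites dispensable when they had never been demethylated. The script's offsets keep each adenosine single-stranded, as ALKBH5 prefers, but our short-linked domain can miss a base only 3 nt outside the guide. Pooling does not alter that. I will rewrite the script to choose three unique 28-nt windows containing each m6A, including −14 to +13 where possible, and output their reverse complements. Since the overlap requirement is thinly tested, I will first compare covering and flanking guides at a few sites with a site-specific methylation assay.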